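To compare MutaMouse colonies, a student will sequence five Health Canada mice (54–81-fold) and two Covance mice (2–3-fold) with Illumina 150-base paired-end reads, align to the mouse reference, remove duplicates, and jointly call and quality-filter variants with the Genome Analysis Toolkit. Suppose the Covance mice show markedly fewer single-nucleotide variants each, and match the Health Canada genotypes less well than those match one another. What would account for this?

What catches my eye is that colony and sequencing depth are completely confounded. A twofold difference between well-covered genomes would matter little, but 2–3-fold against 54–81-fold is a gap of roughly 25 times, and the lower depth is too thin for reliable individual genotypes.

I can estimate the damage by assuming reads land randomly. At 2–3-fold, about 5–14% of positions have no reads, and roughly 80–95% have fewer than five. At a heterozygous site, both alleles are seen only about 40–60% of the time, even before asking for enough support to distinguish one from an error. Many true variants will therefore be missing or filtered out, and heterozygotes will often be called homozygous. Homozygous variants, which should be common in a closed colony, fare better but still suffer under depth or genotype quality filters.

Would joint calling repair this? It helps establish that a site is variable, but it cannot supply reads for an allele never sampled in a particular mouse. The Health Canada animals will be genotyped almost completely and agree well, while the Covance animals would show fewer variants and poorer agreement even if the colonies were genetically identical.

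Real drift between separated colonies is possible and could reduce concordance. However, I see no reason for it to markedly reduce the number of differences from the reference in just one colony, whereas shallow coverage predicts both observations directly.

I would attribute the pattern mainly to low Covance coverage and would not report it as colony divergence. The student should downsample Health Canada mice to 2–3-fold, rerun the same pipeline and compare them with the remaining deep samples. I expect that to reproduce much or all of the pattern. Any residual difference is best examined using genotype likelihoods or, preferably, by resequencing the Covance mice to about 30-fold.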